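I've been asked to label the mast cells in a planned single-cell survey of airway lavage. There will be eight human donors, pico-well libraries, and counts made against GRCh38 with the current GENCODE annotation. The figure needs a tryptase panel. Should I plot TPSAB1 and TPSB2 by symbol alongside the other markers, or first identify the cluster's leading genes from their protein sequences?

Looking up a symbol means trusting whoever attached it to the locus. Where that assignment is wrong, the counts go under another gene's name and the marker seems absent. This appears to happen in the horse EquCab3.0 annotation, where tryptase is labelled RET. With that reference I would inspect the mast cells' surprising top markers and check what proteins they encode.

But that failure needs a wrongly named locus. These are human cells on a curated human reference, in which the tryptases and RET are well characterised and correctly named. Human tryptases are the very standard against which I would check a horse candidate, so I would only be aligning them with themselves.

I'll go by symbol, plotting TPSAB1 and TPSB2 beside MS4A2, FCER1A and GATA2, and label the cluster where they coincide.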